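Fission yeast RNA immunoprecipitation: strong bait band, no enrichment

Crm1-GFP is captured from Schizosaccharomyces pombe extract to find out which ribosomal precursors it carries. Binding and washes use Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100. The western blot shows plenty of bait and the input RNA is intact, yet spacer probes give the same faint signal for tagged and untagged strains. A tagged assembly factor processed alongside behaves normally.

Likely cause: The buffer may not preserve exportin binding. In budding yeast, this formulation supports assembly factors but can lose all Crm1-associated pre-rRNAs, even nucleolar 35S. The phosphate formulation below retrieves 35S, 27S and 20S with no Ran supplement. Support is qualitative, and transfer to fission yeast needs testing.

Action:

1. Divide one detergent-free extract, and process half as before.
2. Dilute the other half with two volumes of 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, containing protease and RNase inhibitors. Bring NP-40 Alternative to 0.2% final. Replacing only the Triton may not suffice.
3. Incubate with anti-GFP beads for two hours at 4°C, and wash four times in the matching buffer with detergent.
4. Use 20% of the beads to verify capture and 80% for RNA. Treat untagged extract identically.

Interpretation: Look first for pre-40S and pre-60S RNAs, which mark established cargoes. Until they appear, no other absence is informative. Retain magnesium for gradients, because recovery in EDTA does not demonstrate intact particles.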